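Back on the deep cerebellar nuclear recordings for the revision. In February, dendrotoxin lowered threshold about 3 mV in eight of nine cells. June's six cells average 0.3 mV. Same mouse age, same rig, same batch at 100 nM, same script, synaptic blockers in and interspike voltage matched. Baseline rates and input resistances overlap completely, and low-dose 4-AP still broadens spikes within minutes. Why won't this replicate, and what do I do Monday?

My best bet is that the toxin has weakened, especially if June's aliquots were dissolved in February. Dendrotoxin may lose potency within weeks even when properly prepared and frozen, and repeated thawing or adsorption can add to the loss. The 4-AP result shows that perfusion works, but 4-AP is a stable small molecule that can broaden spikes through Kv3, so it doesn't validate your dendrotoxin.

On Monday, reconstitute an unopened vial or borrow recently validated toxin, and order a new lot now if you have neither. Date the aliquots and aim to finish within about four weeks, though the true shelf life is uncertain. Dilute to 100 nM just before use in low-binding tubes, with 0.1 mg/ml BSA in both control and toxin ACSF. Check whether the tubing or carrier has changed since February, and allow 15 minutes for wash-in.

The quickest decisive test is a dependable Kv1 response, such as low-threshold current in MNTB neurons. Apply old stock, then fresh. If only fresh works, it's the stock. If old stock works with BSA, adsorption becomes the likely explanation. Then return to the nuclear cells, still matching interspike voltage and interleaving vehicle controls.

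If validated toxin still does nothing there, compare the nucleus, cell size and recording depth between cohorts, since similar firing rates don't guarantee the same population or an intact axon. Also check that February's shift followed toxin arrival rather than recording time. Exclude June from the revision only on independent grounds, such as failed delivery or a stock age limit applied to every cohort, and say so. Failure now can't show when activity was lost, so otherwise report June with its aliquot ages, as inconclusive unless that stock still works.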